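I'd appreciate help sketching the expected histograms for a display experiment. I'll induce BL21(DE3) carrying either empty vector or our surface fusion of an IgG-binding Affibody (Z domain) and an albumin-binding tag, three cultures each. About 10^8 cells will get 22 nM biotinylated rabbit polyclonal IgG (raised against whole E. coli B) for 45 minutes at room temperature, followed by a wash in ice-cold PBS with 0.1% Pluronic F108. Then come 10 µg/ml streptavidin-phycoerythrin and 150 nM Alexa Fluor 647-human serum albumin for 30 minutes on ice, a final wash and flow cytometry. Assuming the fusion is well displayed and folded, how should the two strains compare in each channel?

Expect both strains to be strongly positive in the phycoerythrin channel, with only the Alexa Fluor 647 channel separating them cleanly. Draw the two phycoerythrin peaks well to the right of unstained cells, possibly overlapping, with the fusion strain perhaps somewhat brighter. For albumin, draw the empty-vector peak near background and the fusion peak clearly shifted to the right.

Ordinary reagent stickiness should be minor after washing with Pluronic, but this IgG has its own reason to bind the cells. It was raised against whole E. coli B, and BL21(DE3) is a B strain. Its Fab arms will therefore recognise lipopolysaccharide and outer membrane proteins on both strains. At 22 nM, roughly 3 µg/ml, even a modest antibacterial fraction should stain well, and washing will not remove antibody bound by both arms. The Z domain will capture additional IgG through Fc, but the size of that increment is hard to predict, and phycoerythrin positivity alone will not demonstrate Z function.

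Albumin has no comparable affinity for E. coli, and streptavidin cannot reach the cytoplasmic biotinylated protein in intact cells, so the albumin signal remains a good display readout.

To test Z binding, substitute biotinylated human IgG1 or rabbit monoclonal IgG against an irrelevant antigen, or purified Fc. The empty-vector cells should then be low in both channels and the fusion cells double positive.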